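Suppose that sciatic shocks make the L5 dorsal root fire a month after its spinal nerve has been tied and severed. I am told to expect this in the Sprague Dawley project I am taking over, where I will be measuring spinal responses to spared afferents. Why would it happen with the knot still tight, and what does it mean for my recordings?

The knot can hold perfectly because the axons grow around it. They exit ventrally, just proximal to the suture, and form a new strand into the sciatic nerve. It conducts by two weeks, and its axons reach the paw in three to four. That explains the root firing, although whether these fibers carry the signal for paw withdrawal remains unsettled.

My month-old preparations will thus contain L5 input. To abolish it, I will free the stump and all regrowth and re-cut them at the original lesion just before recording.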